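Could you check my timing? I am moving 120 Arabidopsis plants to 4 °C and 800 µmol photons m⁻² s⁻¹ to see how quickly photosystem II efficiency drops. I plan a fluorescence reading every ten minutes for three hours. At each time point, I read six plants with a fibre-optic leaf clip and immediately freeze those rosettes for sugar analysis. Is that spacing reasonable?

Yes, keep your ten-minute spacing. The interval becomes a concern when the same plants receive saturating pulses over days of cold and bright light, where measuring more often than hourly can inhibit them. Each of your plants is read once and then frozen, so no pulse can affect a later reading.

Assign plants to time points at random, including a warm time zero. Record F′ and Fm′ under the treatment light without shading the leaf, calculate ΦPSII = (Fm′ − F′)/Fm′, and plot each group's mean and standard error against time.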